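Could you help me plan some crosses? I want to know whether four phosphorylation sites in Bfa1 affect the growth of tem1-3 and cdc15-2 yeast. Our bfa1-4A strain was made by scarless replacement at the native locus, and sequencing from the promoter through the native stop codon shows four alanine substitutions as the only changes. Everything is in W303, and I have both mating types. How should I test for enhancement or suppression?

You can cross the strain you have. An allele needs rebuilding first when it carries something besides the intended substitutions, such as an epitope tag. A tag might act only on the mutant protein, escaping a tagged wild-type control and even reversing an interaction. Your sequence shows only the four substitutions and a native stop, so that concern does not apply, and ordinary BFA1 siblings are the right controls.

1. Grow the tem1-3 and cdc15-2 parents over a range of temperatures to find their limits on your medium and in your incubators.
2. Mate bfa1-4A to each parent, sporulate the diploids and dissect tetrads. Germinate at 23°C so that sick doubles have a chance to grow.
3. Genotype the spores by PCR or sequencing. Your allele is unmarked, and suppression could hide the temperature sensitivity you would otherwise use to score its partner. Note whether any genotype is consistently missing.
4. Keep several independent doubles, along with wild-type and both single-mutant siblings. Confirm that the conditional singles are still temperature-sensitive.
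5. Grow cultures at 23°C, adjust them to equal density and spot tenfold dilutions, keeping siblings on the same plate.
6. Incubate replicate plates at 23°C and at temperatures just below and above each conditional mutant's limit. Photograph them after the same interval.
7. Score enhancement where doubles grow worse than expected from the two singles. Score suppression where doubles grow and the conditional single fails. Trust a pattern shared by independent spores, since one exceptional isolate may carry a background mutation.

You can attribute a consistent difference to the four substitutions, although alanines may do more than prevent phosphorylation. If you also want to say that mitotic exit happens earlier or later, follow spindle breakdown in synchronized cells, because colony growth does not measure timing. Go ahead and set up the matings.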